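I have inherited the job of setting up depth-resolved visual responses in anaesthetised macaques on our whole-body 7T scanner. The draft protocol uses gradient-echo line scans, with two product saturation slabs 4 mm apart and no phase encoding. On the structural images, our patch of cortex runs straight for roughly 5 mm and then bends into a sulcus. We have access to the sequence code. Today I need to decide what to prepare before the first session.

I should program four saturation bands, with a thin pair defining the line and a thick pair suppressing everything else. Edge width scales roughly as thickness divided by time-bandwidth product, so thick product slabs could leave signal from the sulcus in my profile. In human work they realistically give 6–9 mm, sometimes only when overlapped, and pushing further drains the line's own signal.

I will use Shinnar–Le Roux pulses. The inner bands will be 3 mm apart and 15 mm thick, with product 19, duration 7.8 ms and flip angle 110°. The outer ones will use 120 mm, 2.7, 3.8 ms and 120°, with their soft edges clear of the line. Root flipping will lower peak power, and a TR near 250 ms should keep SAR manageable.

I am aiming for about 4 mm, but these are human settings, so I need phase-encoded images each session to check width, centring and fat. For broader targets, I could calibrate product slabs downward from +4 mm, overlapping them only while enough centre signal remained.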